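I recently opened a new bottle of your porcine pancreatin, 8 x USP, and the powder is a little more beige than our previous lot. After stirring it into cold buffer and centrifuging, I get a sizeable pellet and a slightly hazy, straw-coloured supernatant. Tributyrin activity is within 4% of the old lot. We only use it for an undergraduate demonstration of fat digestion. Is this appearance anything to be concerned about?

No, that all sounds normal. Pancreatin is a crude animal extract, so its colour varies from off-white to beige between lots. It also contains plenty of insoluble material, which explains the pellet, and the supernatant is usually straw-coloured and a little hazy. Activity is what matters, and a 4% difference is within ordinary assay variation, so use the same amount as before.

For the class, prepare the extract that day, keep the supernatant on ice and discard the pellet. Store the powder tightly closed at the temperature on the label, and let the bottle reach room temperature before opening so that it stays dry. Weigh it out for the students without raising dust, as it is a respiratory sensitiser.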